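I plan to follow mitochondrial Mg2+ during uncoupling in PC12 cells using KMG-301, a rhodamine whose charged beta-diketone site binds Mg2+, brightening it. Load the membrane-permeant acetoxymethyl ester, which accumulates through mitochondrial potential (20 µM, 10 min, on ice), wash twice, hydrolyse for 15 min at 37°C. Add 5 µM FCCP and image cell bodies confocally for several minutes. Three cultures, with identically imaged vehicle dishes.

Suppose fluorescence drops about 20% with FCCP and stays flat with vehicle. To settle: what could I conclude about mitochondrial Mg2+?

My first question is whether FCCP could simply release the dye, since the potential that loaded it is about to collapse. That is what happens with a permeant rhodamine such as TMRE. Here, though, the species that enters differs from the one that reports. Cold loading slows cleavage in the cytosol while the cationic ester reaches mitochondria, and warming then unmasks the charged binding site. The product is much less permeant, so its retention should no longer depend much on voltage. Leftover ester could leave, but it lacks the free Mg2+-binding site that brightens the probe. To explain the result, it would have to supply about a fifth of the starting signal and leave the measured region, despite the washes and hydrolysis period. I think a small contribution is more likely than that.

Next I consider pH, because FCCP takes the matrix from roughly 8 towards 7. Could protonation mimic Mg2+ loss? The binding site's carboxylate should remain largely ionised over that range, and rhodamine fluorescence is generally fairly insensitive there. I would need a substantial pH response to account for 20%, and the chemistry gives me little reason to expect one. The flat vehicle trace also argues against bleaching or spontaneous leakage.

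I would therefore conclude that uncoupling most likely lowers free mitochondrial Mg2+ within minutes, assuming the starting signal has the expected mitochondrial pattern. That fits efflux once the voltage favouring Mg2+ accumulation disappears, although this measurement alone doesn't distinguish export from increased binding or identify a transporter. I would report it as a roughly 20% fall in KMG-301 fluorescence, indicating a decrease in free matrix Mg2+. Converting that into a concentration change would require calibration, and it would not measure total mitochondrial magnesium.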